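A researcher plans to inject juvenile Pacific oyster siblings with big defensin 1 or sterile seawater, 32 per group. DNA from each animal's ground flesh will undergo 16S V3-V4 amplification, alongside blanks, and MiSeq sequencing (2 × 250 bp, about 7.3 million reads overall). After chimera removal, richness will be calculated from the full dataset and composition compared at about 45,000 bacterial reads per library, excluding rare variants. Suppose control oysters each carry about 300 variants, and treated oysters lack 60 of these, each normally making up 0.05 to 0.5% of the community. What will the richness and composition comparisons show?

Amplicon sequencing samples a community, so a variant's expected count is roughly its relative abundance multiplied by the number of bacterial reads. Shallow sequencing could hide a loss if the variants concerned were rarely detected even in controls. Here, a variant at 0.05% gives about 22 of 45,000 reads, and one at 0.5% gives about 225. The chance of missing either through sampling is negligible, and both lie above the usual cutoffs for rare variants. The full dataset averages roughly 110,000 raw reads per oyster, so depth is ample for these 60 variants. Any much rarer ones would be missed similarly in both groups.

Richness will therefore fall from about 300 variants in controls to about 240 in treated oysters, a 20% reduction that should be clear with 32 animals per group. Composition will also differ, especially by presence-absence measures such as Jaccard distance. The 60 variants will appear consistently in controls and be absent after treatment, while the remaining variants rise proportionally to fill their share.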